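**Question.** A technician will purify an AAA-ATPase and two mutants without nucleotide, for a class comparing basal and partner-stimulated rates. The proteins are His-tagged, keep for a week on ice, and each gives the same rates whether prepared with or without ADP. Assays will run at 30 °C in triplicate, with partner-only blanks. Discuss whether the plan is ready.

**Model answer.** Contaminating ATPase in the partner stock is the obvious concern, but the blanks account for it.

Several different proteins receive one treatment, which can misrepresent any that it suits badly. Similarly, a carboxylated yeast polysaccharide needs more calcium than its natural counterpart to bind a sugar-recognising protein well, so one buffer overstates its weakness. Among AAA-ATPase mutants, the nucleotide used in purification can produce or mask a defect that brief ATP addition won't correct. Uncharacterised variants and wild type should therefore be prepared both with and without ADP.

For this to mislead, though, the rates must depend on the preparation. These three proteins behave alike either way, so their differences can reasonably be assigned to the mutations. The plan is ready, and the technician should purify all three without nucleotide as proposed.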